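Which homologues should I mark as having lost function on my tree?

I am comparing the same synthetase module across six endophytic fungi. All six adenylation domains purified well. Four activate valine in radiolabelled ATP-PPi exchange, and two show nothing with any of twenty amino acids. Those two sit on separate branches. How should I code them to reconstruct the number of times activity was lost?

Code them as unknown for now. Your assay scores the ability to remake ATP from the adenylate, whereas biosynthesis needs the enzyme to go forwards. You could end up mapping two losses that never happened. Nobody can give you a dependable rate for such false negatives, so check your own proteins.

Run both through a hydroxylamine trap with all twenty substrates, since their preference may have changed. Mix 10 µM protein, 5 mM amino acid, 10 mM ATP, 15 mM MgCl₂, 150 mM hydroxylamine and 75 mM Tris at pH 8. Leave for 16 hours at 30 °C, then add acidic ferric chloride and pellet the precipitate. Look for absorbance at 540 nm above both no-enzyme and no-amino-acid controls.

Back up positives with intact MS of a version carrying its phosphopantetheinylated carrier. One valine adds about 99 Da. Use only around two equivalents each of substrate and ATP, or multiple attachments could make you reject a real hit.

Score confirmed loaders as active. Double negatives could still reflect misfolding, bad boundaries or an untested substrate.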